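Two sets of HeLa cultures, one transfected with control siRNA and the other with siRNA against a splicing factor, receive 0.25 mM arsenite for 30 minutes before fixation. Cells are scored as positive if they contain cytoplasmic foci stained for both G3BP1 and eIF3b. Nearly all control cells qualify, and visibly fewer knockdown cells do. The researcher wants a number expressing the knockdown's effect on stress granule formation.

The positive fraction is roughly f = s × c, where s is the fraction of cells stressed and c is the fraction of those able to assemble granules. Trouble arises when s is near zero, because changes in c vanish and lookalike G3BP1 puncta can dominate the count.

Here both groups received arsenite, putting s near one, and requiring eIF3b excludes madrasin-type puncta. Thus f estimates c, and the direct comparison is valid. Calculate the relative reduction, 1 − f(knockdown)/f(control), for each independent experiment, and report its mean and uncertainty.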